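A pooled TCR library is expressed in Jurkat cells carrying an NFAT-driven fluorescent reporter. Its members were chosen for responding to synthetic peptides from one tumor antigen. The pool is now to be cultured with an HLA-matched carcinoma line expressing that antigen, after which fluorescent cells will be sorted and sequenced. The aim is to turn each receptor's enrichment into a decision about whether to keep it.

A reporter lights up only when displayed peptide exceeds its receptor's threshold. Roughly, activation requires A × P > T, where A is antigen abundance, P is that background's presentation efficiency for that epitope, and T falls as avidity rises.

Absent enrichment on one line therefore cannot distinguish high T from low A or low P. It follows that the first sort should vary both, using two unrelated HLA-matched backgrounds, a high-antigen target and antigen-negative counterparts. Discard an unenriched receptor only where another against the same epitope enriches antigen-specifically, showing that A × P is sufficient for recognition.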